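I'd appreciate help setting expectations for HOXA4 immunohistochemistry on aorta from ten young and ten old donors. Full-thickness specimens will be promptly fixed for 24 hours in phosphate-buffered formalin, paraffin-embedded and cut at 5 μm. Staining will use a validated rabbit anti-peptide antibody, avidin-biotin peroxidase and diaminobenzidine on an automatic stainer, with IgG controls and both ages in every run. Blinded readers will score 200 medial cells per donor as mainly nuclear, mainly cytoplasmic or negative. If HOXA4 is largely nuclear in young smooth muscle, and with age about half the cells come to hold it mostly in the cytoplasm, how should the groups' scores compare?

A medial smooth muscle cell loses its oxygen supply at collection, and as its energy falls, nuclear transport weakens. A long delay could let HOXA4 leak into the cytoplasm. Here, however, fixation is prompt, and formalin penetrates a wall roughly two millimetres thick within hours. Any leakage would have to reverse the dominant compartment in half the old cells while sparing young ones, which is unlikely with comparable collection.

Once formalin arrives, HOXA4 is crosslinked to its neighbours, and after 24 hours it has little freedom to move during dehydration and embedding. Processing might make staining granular or accentuate the nuclear rim, but the score depends only on which compartment dominates. Fine clumping would barely affect that, and both ages receive the same treatment.

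The scores should therefore follow the biology. Young donors should show mostly nuclear cells and few cytoplasmic ones. Old donors should show roughly 100 of 200 cells as mainly cytoplasmic, somewhat fewer if some score negative, with a corresponding fall in nuclear scores. Negative counts should be broadly similar, although dispersed antigen may occasionally be too faint to score. A shift this large should be clear with ten donors per group.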